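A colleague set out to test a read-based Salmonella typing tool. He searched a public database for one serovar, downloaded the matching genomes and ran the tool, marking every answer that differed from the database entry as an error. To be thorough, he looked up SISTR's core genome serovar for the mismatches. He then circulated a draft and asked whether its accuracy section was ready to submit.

The draft lacks its most important control, which is a local run of the program that produced the database entries. Stored SeqSero2 calls do not always reproduce. Even a discrepancy of a few percent, concentrated in one direction, can explain most of the errors charged to another tool.

The SISTR lookup cannot fill that gap. Its cgMLST label comes from the nearest reference, so a relative with a different flagellin can receive the original name.

He should run SeqSero2 and SISTR on all assemblies and bettercallsal on all reads, then calculate matches divided by isolates compared for each pair of sources. After separating partial formulas and likely mixtures, he should group the conflicts by proposed serovar. Each group needs a tree of fliC, fljB or rfb, whichever is disputed, containing confirmed references and uncontested isolates. It also needs clustering by cgMLST alleles and, separately, by gene content.

Where local calls and these analyses all oppose the entry, he should relabel. Where only genome similarity does, he should report results both with and without the group. Without antisera, the section should be headed "Concordance."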